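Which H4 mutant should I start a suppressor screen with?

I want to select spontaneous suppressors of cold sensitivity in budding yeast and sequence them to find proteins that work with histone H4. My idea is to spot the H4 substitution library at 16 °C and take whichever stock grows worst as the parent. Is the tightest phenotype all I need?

Best answer: You also need to know that H4 causes it, or you could spend months suppressing a quirk of one stock. Retesting on a plasmid won't settle that. Some H3/H4 library alleles shed sensitivities on plasmids in a different host, others grow more poorly, and which picture is truer remains open.

Integrate your favourites into a confirmed haploid, making a wild-type counterpart identically. Compare several independent, sequenced isolates in the cold, then cross them and dissect tetrads. Start the screen with a rebuilt strain whose cold sensitivity segregates with its H4 allele.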